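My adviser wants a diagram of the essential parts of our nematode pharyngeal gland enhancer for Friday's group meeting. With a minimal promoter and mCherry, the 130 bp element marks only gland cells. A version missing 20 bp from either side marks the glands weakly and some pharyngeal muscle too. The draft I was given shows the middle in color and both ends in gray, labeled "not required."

That label claims more than we tested. The middle works in isolation, but it could be silent in a full-length element with altered ends. Removal and replacement leave different junctions and spacing, and the muscle signal hints that trimming has already changed the regulation.

For Friday I'll write "not yet tested by substitution." Then, keeping the 130 bp element as my standard, I'll delete each end and both, and separately replace each end and both with equal lengths of unrelated DNA. Glands and muscle get their own scores. I'll also reverse the middle, mutate it in blocks to look for opposing activities, and repeat useful mutations at full length.

If only the replacements go dark, I'll check a second filler, intermediate native lengths and several independent lines with the transformation marker, next to the standard. Silencing from each end separately would argue against an accidental repressor site. There is too little evidence to guess the outcome, so the diagram will describe only the reporters we have actually examined.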